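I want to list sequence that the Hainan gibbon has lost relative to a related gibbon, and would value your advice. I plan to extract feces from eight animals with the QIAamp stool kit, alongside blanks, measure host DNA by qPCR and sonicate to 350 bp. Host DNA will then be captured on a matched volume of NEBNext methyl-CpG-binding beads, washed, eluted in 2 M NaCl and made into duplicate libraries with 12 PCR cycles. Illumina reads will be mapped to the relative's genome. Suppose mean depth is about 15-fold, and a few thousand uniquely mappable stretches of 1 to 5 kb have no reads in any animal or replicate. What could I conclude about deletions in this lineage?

I picture a 350 bp gibbon fragment meeting the beads. If it carries several methylated CpGs, it binds and survives washing. If it has few CpGs, or comes from an unmethylated island, it leaves with the bacterial DNA. The same fragment meets much the same fate in every animal and duplicate, and neither blanks nor host qPCR reveal that.

Could this empty whole kilobases? Primate DNA averages roughly three CpGs per fragment of this size, and many long stretches have far fewer. Random sampling at 15-fold depth would leave essentially no such gaps, but selective capture could easily leave thousands, with the mean held up by methyl-rich regions. My few thousand gaps total only roughly 0.3% of the genome. Divergence from the reference could add some, though little between close relatives.

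So I would conclude only that these stretches were not recovered. Many, probably most, are capture dropouts, with real deletions mixed in. I would compare their CpG density and likely methylation with covered regions, then require reads spanning a deletion junction, or confirmation by PCR across the gap or sequencing of uncaptured DNA. For confirmed absences, I would still need an outgroup to distinguish loss in the Hainan gibbon from insertion in its relative.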